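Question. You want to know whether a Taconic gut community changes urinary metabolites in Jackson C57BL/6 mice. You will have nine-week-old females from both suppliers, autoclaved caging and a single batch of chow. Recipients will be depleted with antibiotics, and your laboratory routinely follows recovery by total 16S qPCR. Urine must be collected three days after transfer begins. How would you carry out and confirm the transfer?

Model answer. The routine assay reports that a population exists, but the question requires a particular kind of population. A marker shared by successes and failures makes both look successful. Thus stem cell cultures rich in pancreatic progenitor markers may go on to make many insulin-producing cells or almost none.

Here, native regrowth and partial transfer could both give normal 16S totals. Unchanged urine might then be misread as showing that the donor community has no effect.

Load recovers even without transfer, so confirmation must rest on composition. The deadline also decides the route, since in these mice gavage takes about a week and co-housing about a day.

Give ampicillin and neomycin at 1 g/L each and vancomycin at 0.5 g/L in drinking water for seven days, then plain water for one. House each recipient continuously with one untreated Taconic female in a fresh cage. Sequence faeces on days one and three, alongside both untreated colonies and antibiotics-only mice, requiring most donor variants and few native ones. Before adding a Jackson-to-Taconic arm, pilot it for four weeks, as gavage success can depend on direction and co-housing may share that limit.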